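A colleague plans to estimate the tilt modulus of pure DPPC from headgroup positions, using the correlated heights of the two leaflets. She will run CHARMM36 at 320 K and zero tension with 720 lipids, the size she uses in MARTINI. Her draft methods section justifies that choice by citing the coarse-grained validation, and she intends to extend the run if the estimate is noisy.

Borrowing a validated size is customary, but it assumes the same fitting range. DPPC leaflets decouple at a wavevector qd about 25% lower in CHARMM36. Her 15 nm box should supply only two wavevector magnitudes below 0.9qd, however long it runs, and four is the bare minimum. Her report can state that qd differs between the models, though blaming stiffer coarse-grained tails would overreach. She should check qd in a CHARMM36 pilot, count the usable magnitudes and, if short, try about 1,800 lipids, reporting a modulus only once it holds across time blocks and cutoffs.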